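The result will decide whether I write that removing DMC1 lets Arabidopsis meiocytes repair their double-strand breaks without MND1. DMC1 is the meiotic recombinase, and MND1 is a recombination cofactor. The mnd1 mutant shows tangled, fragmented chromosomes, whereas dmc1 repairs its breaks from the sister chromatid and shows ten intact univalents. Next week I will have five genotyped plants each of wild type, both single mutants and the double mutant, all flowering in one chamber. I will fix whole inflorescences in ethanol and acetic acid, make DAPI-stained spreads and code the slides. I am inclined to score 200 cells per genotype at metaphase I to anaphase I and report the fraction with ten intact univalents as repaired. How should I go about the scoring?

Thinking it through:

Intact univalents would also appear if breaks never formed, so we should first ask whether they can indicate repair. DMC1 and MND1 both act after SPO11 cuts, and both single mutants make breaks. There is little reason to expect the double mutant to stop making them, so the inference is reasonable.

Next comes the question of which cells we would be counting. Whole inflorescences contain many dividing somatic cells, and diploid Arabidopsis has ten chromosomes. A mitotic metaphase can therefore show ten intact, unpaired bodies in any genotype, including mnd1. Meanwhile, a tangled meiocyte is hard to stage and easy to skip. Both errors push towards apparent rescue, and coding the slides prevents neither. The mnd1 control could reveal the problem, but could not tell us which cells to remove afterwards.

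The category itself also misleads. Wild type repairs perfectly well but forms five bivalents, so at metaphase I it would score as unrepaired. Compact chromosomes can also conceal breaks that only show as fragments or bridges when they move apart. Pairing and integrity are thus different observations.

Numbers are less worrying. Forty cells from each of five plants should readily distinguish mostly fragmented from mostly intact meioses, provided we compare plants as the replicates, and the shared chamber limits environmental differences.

But have the chromosomes moved apart enough by anaphase I to expose a break? Breaks form after replication, so a severed chromatid is held against its sister by cohesin. Arm cohesion goes at anaphase I, but sisters stay joined around the centromere until anaphase II. If removing DMC1 merely prevented tangles, damaged univalents could pass for whole ones throughout our scoring window. We cannot tell beforehand whether that happens, but the claim must exclude it. Whole inflorescences should already contain the later stages.

We should make anaphase II to early telophase II decisive, scoring fragments and bridges in at least fifty such cells per genotype and comparing plants as replicates. Meiosis I can be described separately, with pairing distinguished from damage. As precautions, we should identify meiocytes in dissected anthers before judging their chromosomes, and check that seed set approaches that of dmc1. Repair is well supported only if the double mutant stays as clean as dmc1 after sisters separate while mnd1 fragments. Tidy univalents followed by fragments would mean that repair remains defective.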